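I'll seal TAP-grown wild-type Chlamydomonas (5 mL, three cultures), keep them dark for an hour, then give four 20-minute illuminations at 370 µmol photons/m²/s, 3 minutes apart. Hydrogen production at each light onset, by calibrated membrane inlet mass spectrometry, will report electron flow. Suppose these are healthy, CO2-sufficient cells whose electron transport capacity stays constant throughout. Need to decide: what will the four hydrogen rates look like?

Hydrogenase becomes active during dark anoxia and takes electrons from ferredoxin at light onset, before carbon fixation is running. Oxygen inactivates it within seconds to minutes, so hydrogen reports electron flow only while the cells remain anoxic.

Can 3 dark minutes clear the oxygen made in 20 light minutes? At this intensity, healthy cells with CO2 photosynthesise several times faster than they respire, even on acetate. If net oxygen production is only twice the respiration rate, as a rough estimate, clearing it would take about 40 minutes. Oxygen will therefore accumulate in the sealed sample, and the damaged enzyme cannot be replaced between illuminations. Carbon fixation will also restart faster and compete for electrons.

I expect a clear hydrogen burst at the first onset and rates near zero at the other three, despite unchanged electron transport capacity. To compare onsets, I should follow oxygen at mass 32 and keep the sample anoxic with much shorter illuminations or a glucose, glucose oxidase and catalase scavenger, checking electron flow independently.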